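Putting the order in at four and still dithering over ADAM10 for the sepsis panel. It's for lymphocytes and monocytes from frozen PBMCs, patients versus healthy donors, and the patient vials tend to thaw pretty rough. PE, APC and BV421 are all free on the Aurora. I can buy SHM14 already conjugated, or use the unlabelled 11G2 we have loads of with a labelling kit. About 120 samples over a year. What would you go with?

Order SHM14 in PE. It's bright, and one commercial lot will be more consistent over a year than home conjugations. About 200 tests should cover 120 samples plus titration, controls and repeats. APC is a good alternative if your panel is crowded around PE. I'd label the 11G2 only if money is tight or you need to match older data, and then as one batch from carrier-free stock.

Add annexin V in BV421 to the order. Rough thaws leave early apoptotic cells that pass a viability dye, and 11G2 can almost stop staining apoptotic T cells, probably because exposed phosphatidylserine brings its epitope too close to the membrane. That could masquerade as ADAM10 loss in sepsis, and SHM14 may be affected too. With either clone, measure ADAM10 in annexin-negative, dye-negative cells and report the excluded fraction for each group. Annexin needs about 2.5 mM calcium through acquisition, so keep EDTA out of those buffers.

Thaw with DNase, use Fc block, and stain for 30 minutes at 4°C, keeping the time from thaw constant. Run patients and controls together, with an aliquot of one reference donor in every batch.

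Before opening study vials, titrate on a spare rough thaw, checking whether staining drops in its annexin-positive cells. Also compare fresh with frozen cells from one donor, so you know what freezing alone does to the signal.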